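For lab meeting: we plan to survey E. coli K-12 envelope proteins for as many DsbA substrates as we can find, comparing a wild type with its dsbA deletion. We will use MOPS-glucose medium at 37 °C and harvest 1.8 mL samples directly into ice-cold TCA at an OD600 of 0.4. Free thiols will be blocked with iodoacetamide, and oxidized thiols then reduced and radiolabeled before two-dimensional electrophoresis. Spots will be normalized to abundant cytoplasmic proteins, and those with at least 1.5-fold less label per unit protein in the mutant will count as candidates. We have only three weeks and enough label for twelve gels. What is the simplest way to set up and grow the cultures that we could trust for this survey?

My first thought is ordinary shaken flasks, which give reproducible growth. But this screen finds a substrate only if it stays reduced without DsbA, so I need to consider what else could oxidize it. TCA quenches thiol chemistry at harvest, and MOPS-glucose lacks the cystine of rich broth. Neither prevents oxygen-dependent oxidation during growth.

How slow must that be? If a protein is fully oxidized in the wild type, it must be at most 1/1.5, or two-thirds, oxidized in the mutant. For a stable protein with background oxidation rate k and growth rate µ, that fraction is k/(k + µ), which reaches two-thirds when k = 2µ. Assuming a 60-minute doubling, an oxidation half-time below 60/2 = 30 minutes hides the substrate. Real rates could lie on either side, so I cannot dismiss the risk that aeration costs candidates.

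Would simply sealing the cultures remove enough oxygen? Air-saturated medium holds about 0.2 mmol/L. Assuming consumption of 30 mmol per gram of new cells, it runs out after 0.2/30 = 0.007 g/L of growth. At an assumed 0.4 g/L per OD unit, that is 0.007/0.4, or about 0.02 OD. Even a fivefold error leaves most growth oxygen-starved, so I need no anaerobic chamber.

Could that disable DsbA in the wild type? DsbB can reoxidize it anaerobically through menaquinone, with fumarate as an acceptor. Slower growth allows more time for background oxidation, but oxygen should fall far more than growth rate does.

I would grow six independent cultures per strain, one per gel, in completely filled, tightly capped tubes at 37 °C, from an OD of about 0.02 to 0.4, opening them only to harvest into TCA. My two precautions are to supply fumarate to both strains and to check their growth first in an unlabeled trial. I am fairly confident this will preserve DsbA activity, and moderately confident it will reveal more substrates than shaking would.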